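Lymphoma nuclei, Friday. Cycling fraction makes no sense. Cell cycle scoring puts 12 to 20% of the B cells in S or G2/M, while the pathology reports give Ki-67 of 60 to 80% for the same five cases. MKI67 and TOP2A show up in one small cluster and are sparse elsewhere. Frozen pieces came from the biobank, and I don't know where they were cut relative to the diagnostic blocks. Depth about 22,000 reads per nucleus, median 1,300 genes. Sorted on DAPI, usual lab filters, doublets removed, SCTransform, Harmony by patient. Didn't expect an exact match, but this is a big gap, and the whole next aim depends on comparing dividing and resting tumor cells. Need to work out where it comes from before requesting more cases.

Most of this gap is probably expected. Ki-67 protein also marks cycling cells in G1, so 60 to 80% positive is compatible with 12 to 20% in S/G2/M. I still need to exclude losses, in this order:

- I'll pull the DAPI sort files, since a tight 2N or singlet gate would discard S/G2 nuclei. The ungated histogram also gives an independent cycling estimate. If clipped, I'll re-sort including 4N and above. Mitotic cells lack a nuclear envelope and are largely lost regardless.
- Upper count limits and doublet removal can discard large cycling nuclei. I'll look for MKI67 and TOP2A among the rejects and restore those that look like singlets. The mitochondrial filter might also remove cycling nuclei from dying regions. If it rejected many, I'll recluster with a ceiling near 50% and check B cell markers and cleaved caspase-3 staining before keeping them.
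- At 1,300 genes, dropout is substantial. I'll rescore log-normalized counts per patient in malignant B cells only, and sequence deeper if calls rise with depth and libraries aren't saturated. Harmony doesn't alter expression values.
- The frozen pieces may be less proliferative regions. H&E and Ki-67 on leftover tissue would settle that.

If DNA content agrees with the scores, the data are fine, but I can't label everything else resting. I'll frame the aim as S/G2/M versus G0/G1, or pilot Ki-67 plus DAPI sorting of fixed nuclei with a probe-based readout if I need true G0. Any new cases should come with an adjacent section.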